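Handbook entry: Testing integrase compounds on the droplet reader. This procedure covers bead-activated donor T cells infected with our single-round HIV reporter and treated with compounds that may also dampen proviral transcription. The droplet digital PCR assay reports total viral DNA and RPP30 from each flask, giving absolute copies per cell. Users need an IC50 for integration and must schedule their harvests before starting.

1. Harvest around day 3. Expressing cells appear to be outgrown later while silent proviruses persist, which can flatten or invert the curve however precisely droplets are counted.
2. Run nested Alu-LTR qPCR normalized to RPP30, because our droplet assay also counts unintegrated DNA. Fit the IC50 to treated/vehicle ratios.
3. Repeat on the same flasks around day 7, and divide by day 3 copies. Retention rising with dose means late counts understate inhibition.
4. Check retention for each donor, because the evidence for this selection comes from few donors and is indirect.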